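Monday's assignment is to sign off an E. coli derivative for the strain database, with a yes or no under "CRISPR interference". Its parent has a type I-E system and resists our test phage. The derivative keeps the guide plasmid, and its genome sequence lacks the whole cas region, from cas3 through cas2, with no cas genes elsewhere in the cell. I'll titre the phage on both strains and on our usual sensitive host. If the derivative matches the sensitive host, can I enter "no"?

I need to think about whether anything could be working unseen. Full plaquing misleads when a weakened system remains in the cell. A type I-E strain missing only Cas6e, for instance, can give no protection and still reduce target-plasmid transformation about tenfold when guides are supplied. That activity depends on the remaining Cascade proteins finding the target and on Cas3 destroying it.

This derivative has none of those proteins. It can transcribe the guide, but there is no complex to load it into and no Cas nuclease to recruit. Whether plaques hide weak activity through repeated infection cycles or through phage outrunning scarce Cascade makes no difference, since both require some machinery to be present.

So the planned titration is enough. I'll plate the same phage dilutions on the three lawns, count plaques and divide each titre by the titre on the sensitive host. I expect a low ratio for the parent and a ratio near one for the derivative. With that result, I'll enter "no" and sign off the strain.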